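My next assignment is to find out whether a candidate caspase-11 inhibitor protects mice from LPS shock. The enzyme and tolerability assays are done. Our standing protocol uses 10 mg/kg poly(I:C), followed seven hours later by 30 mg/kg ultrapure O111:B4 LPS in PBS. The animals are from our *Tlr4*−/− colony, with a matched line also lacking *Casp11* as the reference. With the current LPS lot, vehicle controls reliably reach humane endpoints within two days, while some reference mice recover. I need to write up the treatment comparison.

Could anything about this challenge make protection misleading? That happens when the LPS dose is low enough that primed mice still need TLR4 to die, allowing a TLR4 blocker to pass for a caspase-11 inhibitor. But these animals have no TLR4, and the controls succumb anyway. There is no such receptor for the compound to block, and the reference line shows that caspase-11 contributes. I can use the standing protocol unchanged.

1. I will calculate group sizes for a log-rank test from our existing survival times. The reference line sets the largest benefit I should expect from a selective inhibitor, so I will plan for partial rescue.

2. I will randomize age- and sex-matched mice to compound or vehicle, spread the treatments across cages, and code the syringes. A reference group will run alongside them, as will an inactive analog group if we have the material.

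3. Everyone will get the usual intraperitoneal poly(I:C) and, seven hours later, the usual LPS from the current lot. I will time the compound so that exposure covers the challenge.

4. Someone blind to treatment will record temperature and clinical scores and apply our approved humane endpoints. Since controls can take two days to succumb, observation will continue for several days beyond that to distinguish recovery from delay.

5. I will count euthanasia at endpoint as an event, draw Kaplan–Meier curves, and compare compound with vehicle by the planned test. I will also report final survival with confidence intervals beside that of the reference mice.

If treated animals do better, I will conclude that the compound protects in this model. Together with the enzyme data, that would support action on caspase-11, although survival alone cannot exclude a downstream target such as gasdermin D. I can book the animals without another LPS titration.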